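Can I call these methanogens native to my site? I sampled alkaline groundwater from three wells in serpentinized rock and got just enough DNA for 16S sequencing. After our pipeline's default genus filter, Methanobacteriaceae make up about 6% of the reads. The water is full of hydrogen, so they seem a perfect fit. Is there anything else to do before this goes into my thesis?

Yes, you need sequenced controls that can detect archaea. Methanogens sometimes show up in extraction blanks, and genus filters miss them because their source lists focused on bacteria. Hydrogen does not prove residence, and neither does 6%, since no safe cutoff is known. Sequence your field, extraction and no-template blanks with the primers that found these methanogens, then compare exact variants in the unfiltered data. If they recur across wells and the blanks lack them, write "probable residents." If you have no controls, say that contamination could not be ruled out.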